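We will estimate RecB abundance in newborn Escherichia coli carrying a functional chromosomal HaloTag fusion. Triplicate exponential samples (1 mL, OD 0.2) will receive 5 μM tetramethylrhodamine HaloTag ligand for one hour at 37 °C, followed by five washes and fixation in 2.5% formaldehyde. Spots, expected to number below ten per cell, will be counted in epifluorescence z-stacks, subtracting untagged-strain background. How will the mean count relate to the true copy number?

Each spot will be read as one RecB molecule, which requires that nearly every tag has bound dye. The ligand must cross two membranes, so we should consider whether an hour is enough. Supply is ample: 1 mL at 5 μM holds about 3 × 10^15 dye molecules, against roughly 10^9 tags in about 10^8 cells. The reaction is also fast and irreversible, with a rate constant of at least roughly 10^6 per molar per second. Even if the envelope and efflux held the cytoplasmic concentration at a thousandth of that outside, the labelling half-time would be only a couple of minutes, and an hour would allow over twenty half-times. Poor dye delivery is therefore unlikely to lower the counts appreciably.

The low abundance also suits direct counting. Fixation holds the molecules still, the z-stacks cover the cell's depth, and a handful of spots will usually be separable, although occasionally two will merge or a fluorophore will be dark. Five washes remove free ligand, and the untagged strain accounts for the remaining false spots. We will take the shortest cells as newborns and calculate a background-subtracted mean for each replicate, using the three means to estimate uncertainty.

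The mean count should be close to the true number of RecB molecules per newborn cell, with at most a modest undercount, and we will report it as our copy-number estimate.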